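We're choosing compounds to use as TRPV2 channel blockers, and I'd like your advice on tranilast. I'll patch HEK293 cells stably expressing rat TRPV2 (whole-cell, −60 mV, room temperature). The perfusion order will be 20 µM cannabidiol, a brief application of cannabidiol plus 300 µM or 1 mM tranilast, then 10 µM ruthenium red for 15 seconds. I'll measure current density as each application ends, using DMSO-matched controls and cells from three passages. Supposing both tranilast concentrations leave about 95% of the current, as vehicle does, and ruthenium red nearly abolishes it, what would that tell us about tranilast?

The brief exposure is what stands out, because tranilast is a carboxylic acid, mostly charged at physiological pH, and might need time to reach an inner binding site. However, it is also small and fairly lipophilic, and 1 mM is roughly ten to a hundred times the concentrations usually used on cells. That should speed both entry and binding, so a useful acute blocker ought to have at least begun to reduce the current, and more so at the higher dose. Matching vehicle at both concentrations gives no hint of that. An effect requiring prolonged incubation lies outside this experiment, but it wouldn't give you a blocker that works on perfusion.

The 5% loss is just the drift you also see with DMSO, while ruthenium red shows that the solutions reach the cell and that the current is blockable, with little leak.

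You would conclude that tranilast does not appreciably block cannabidiol-activated rat TRPV2 acutely, even at 1 mM. I would leave it off your list of acute blockers and keep ruthenium red as the positive control.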